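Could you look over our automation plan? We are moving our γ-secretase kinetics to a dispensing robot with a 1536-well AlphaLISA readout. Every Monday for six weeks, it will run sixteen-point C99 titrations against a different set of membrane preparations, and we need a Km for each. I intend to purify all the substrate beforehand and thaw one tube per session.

Schedule a C99 purification for every session, and have the robot dispense it immediately after neutralization and quantification. Frozen substrate, especially after a week, may preserve the plateau yet distort the lower points, apparently because aggregates bring the beads together. Precise pipetting cannot fix that, and synthetic standards miss it.

The evidence is limited to one laboratory, so reserve wells for serial dilutions of your own low-substrate reactions, with C99-matched standards. Accept a curve only when calculated Aβ times dilution factor holds steady within replicate error. Otherwise, purify again and rerun.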